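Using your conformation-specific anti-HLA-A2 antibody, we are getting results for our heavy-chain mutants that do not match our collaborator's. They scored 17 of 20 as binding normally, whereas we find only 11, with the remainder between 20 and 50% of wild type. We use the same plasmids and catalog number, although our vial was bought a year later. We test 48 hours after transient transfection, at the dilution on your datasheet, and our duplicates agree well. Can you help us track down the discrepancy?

My best guess is that the antibody is saturating in your collaborator's assay but not in yours. A different lot, dilution or cell number can leave wild type bright while mutants with reduced affinity drop. Start by titrating on wild type and two discrepant mutants, from about eight times the datasheet concentration downward, ideally with both vials side by side.

- If the mutants catch up at higher concentrations, antibody was limiting. Agree on a concentration in µg/mL, and match cell numbers and washes. Include one in the linear range for wild type, since saturation can hide partial defects. If only your vial underperforms, send us both lot numbers and the curves so we can investigate.
- If both vials plateau low, compare expression and normalization. Duplicates from one transfection won't reveal a poor DNA prep, so repeat with fresh preps and gate on a cotransfected marker. Check that both labs use the same metric, since percent positive can look normal when median fluorescence has halved.
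- If the gap persists at matched expression, compare host cells and culture conditions. Marginally stable heavy chains are sensitive to beta-2 microglobulin and peptide supply. Recovery after a night at 26°C would point to a real stability defect.

Also ask whether you both use the same assay format, since mutants that stain poorly on cells may look normal when captured from detergent lysate. If the formats differ, run the six both ways.

Should that leave it unresolved, exchange cells and raw data files. The six discrepant mutants may have real, partial defects that your conditions detect more sensitively.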